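Villi, the tiny projections lining the gut, drop off pieces of mouse intestine during overnight culture. I read that they can take the whole detectable response to a stimulus into the medium. The remaining tissue yields respectable RNA and appears to have done nothing.

My other reading concerns purifying a secreted protein by antibody. Its sugar attachment sites can look fuller than they are across all the secreted molecules, perhaps because sugar-poor copies misfold and bind weakly. In each case, something seems scarce because its carriers weren't collected.

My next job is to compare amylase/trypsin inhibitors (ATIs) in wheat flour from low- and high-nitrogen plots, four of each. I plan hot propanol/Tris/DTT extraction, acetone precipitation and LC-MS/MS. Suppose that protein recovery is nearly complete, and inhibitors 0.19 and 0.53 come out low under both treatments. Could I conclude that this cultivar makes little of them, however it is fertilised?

I too would be inferring scarcity from a collected fraction. My protein yield, mostly gluten, is no more reassuring than that RNA yield, and my solvents could be as choosy as the antibody. I might credit the cultivar with a shortage of my own making.

In fact, this preparation can under-recover 0.19, 0.53 and WASI, giving a smaller ATI sum than gentle bicarbonate. Unlike the villi, the missing material has no established location, and digestion might contribute. Labs also disagree about the effect.

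Before concluding anything, I'll run replicate flours from both treatments by both methods. For bicarbonate, that means extracting 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature, then pooling and drying. If those inhibitors rise, I'll use bicarbonate for every plot.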